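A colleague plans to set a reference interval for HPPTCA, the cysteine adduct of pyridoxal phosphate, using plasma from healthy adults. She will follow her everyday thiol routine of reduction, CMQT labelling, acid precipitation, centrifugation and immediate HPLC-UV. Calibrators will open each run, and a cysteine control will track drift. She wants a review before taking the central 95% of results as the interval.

This schedule would bias the interval upwards. The HPPTCA peak builds for about five hours at room temperature after acidification, so the opening calibrators would be underdeveloped and later donors would read high. The cysteine control would pass regardless, since that peak scarcely changes.

After adding CMQT and then acid, she should keep donor samples and calibrators at room temperature for five hours, then centrifuge and inject. The developed peak is stable for at least 48 hours. She should calculate her percentiles only from batches prepared that way.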